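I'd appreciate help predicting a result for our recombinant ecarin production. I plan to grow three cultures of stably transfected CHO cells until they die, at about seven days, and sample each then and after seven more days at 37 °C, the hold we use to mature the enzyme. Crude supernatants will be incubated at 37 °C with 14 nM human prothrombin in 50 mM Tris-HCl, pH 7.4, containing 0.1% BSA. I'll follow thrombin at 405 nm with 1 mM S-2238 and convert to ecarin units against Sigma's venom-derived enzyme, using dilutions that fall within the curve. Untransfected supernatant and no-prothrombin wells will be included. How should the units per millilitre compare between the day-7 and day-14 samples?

Ecarin is a metalloprotease made as a precursor whose propeptide keeps it latent. CHO cells process it incompletely, so the day-7 supernatant should contain a substantial inactive pool. Synthesis stops when the cells die, but processing can continue, plausibly helped by released proteases. Because the assay counts active enzyme, units can rise without any new protein being made. Degradation would have to outpace this activation to reverse the trend, which is unlikely for a disulfide-rich, glycosylated enzyme during an established maturation hold.

The venom standard may differ from the recombinant enzyme in glycosylation and specific activity, and the assigned units may depend on substrate and pH. However, both time points contain the same recombinant enzyme and are read under the same conditions within the curve. A calibration error therefore multiplies both by essentially the same factor and cancels in their ratio, provided the same standard lot is used. It matters only for absolute yield.

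What does not automatically cancel is the sample matrix, since day-14 material has undergone more lysis and evaporation. Host proteases that cleave S-2238 will appear in the no-prothrombin wells, and those that activate prothrombin will appear in untransfected supernatant, which should be aged equally. Both signals should be small beside that of a specific prothrombin activator. Evaporation might add roughly 5–15% in a humidified incubator and can be corrected by weighing, while agreement between dilutions would argue against matrix inhibition. None of these is likely to mimic substantial maturation.

The day-14 samples should therefore contain clearly more ecarin units per millilitre than their day-7 partners, plausibly severalfold more, although the factor depends on how much precursor remains at day 7. Day-7 aliquots should be assayed promptly or frozen to stop maturation, and results reported as venom-equivalent units with a paired ratio for each culture.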